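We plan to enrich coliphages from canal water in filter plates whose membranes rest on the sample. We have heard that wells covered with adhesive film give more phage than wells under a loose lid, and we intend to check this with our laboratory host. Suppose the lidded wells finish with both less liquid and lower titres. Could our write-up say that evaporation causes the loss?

The write-up would attribute the difference to the cover and leave the mechanism open.

The effect itself can be stated plainly. For lambda on E. coli overnight at 37 °C, soft-agar wells yield phage under adhesive PCR film but none under a loose lid. Broth yields phage with either cover, and more with film.

Film might help by retaining liquid, whether by limiting evaporation or by limiting drainage into the reservoir. Alternatively, it might restrict gas exchange and alter host growth and phage production, with shrinkage merely accompanying the change. Swapping covers cannot separate these possibilities. Shrinkage in host-free wells would show only that liquid loss does not require bacteria.

We will collect and analyse the data as follows.

1. We will remove the underdrain and load each half of a plate with replicate wells of host in broth, host in 0.5% agar and medium without host.
2. One half will receive Microseal B film, and the other will have only a loose lid.
3. The membranes will rest on a known phage for our host at 10^6 PFU/mL throughout our intended incubation.
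4. We will compare final broth volumes with those loaded, mix agar wells with phage buffer, and filter and titre every well separately.
5. We will correct for added buffer and allow for lost liquid by also calculating total PFU as titre multiplied by volume.
6. We will count only an excess over host-free wells as enrichment, because diffusion alone can bring a well to the reservoir's titre. If sealed host-free wells lack phage, we will examine membrane contact, phage passage and phage survival first.

Given the supposed outcome, we could write, "Film improved phage recovery and liquid retention. The gain in phage may reflect retained liquid or altered gas exchange."

Equal or better enrichment under the lid, allowing for volume, would support a lid for that phage, host, medium and incubation. Otherwise we will seal the canal plates and repeat any lidded negatives under film.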